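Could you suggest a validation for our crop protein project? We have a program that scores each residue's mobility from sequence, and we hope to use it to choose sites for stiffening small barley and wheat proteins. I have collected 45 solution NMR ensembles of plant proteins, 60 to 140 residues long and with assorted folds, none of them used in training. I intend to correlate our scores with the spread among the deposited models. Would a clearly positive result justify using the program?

It would not be enough. Loops usually vary more than helices and strands, so merely recognizing them earns a positive correlation. Let the decision rest on whether you beat a rule that does only that.

1. Superpose each ensemble in sliding ten-residue windows, and average each residue's RMSD over the windows containing it.
2. Run PSIPRED on the sequences and score helix as 1, strand as 2 and coil as 3. Deposited assignments would give this rule information your program lacks.
3. For each protein, compute Spearman correlations with RMSD for the program and the rule, averaging tied ranks.
4. Calculate d = ρ(program) − ρ(rule). Report both median correlations, median d and a Wilcoxon signed-rank test. You need a significant advantage, since a higher median can be chance.
5. Score CABSflex identically, starting from one model per protein, as a practical upper reference. Roughly 0.6 is very good and 0.7 is excellent.

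Inspect strongly negative cases for disulfides or cofactors. Before choosing sites, remember that ensemble spread also reflects sparse restraints, so actual motion needs evidence such as relaxation data.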